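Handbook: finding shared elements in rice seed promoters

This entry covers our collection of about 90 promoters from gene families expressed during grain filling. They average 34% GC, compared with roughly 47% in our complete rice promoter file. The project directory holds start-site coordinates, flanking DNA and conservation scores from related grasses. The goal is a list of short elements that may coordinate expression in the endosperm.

1. Remove recent duplicates, whose shared ancestry can mimic shared regulation. Search 200 upstream bases before trying 500, to limit dilution.
2. Run MEME twice, once against a background from the surrounding kilobases and once against all rice promoters. This is the essential step, because an AT-rich local model can explain away real AT-rich elements.
3. Keep both sets of candidates, since the general model has blind spots too.
4. Test each candidate to weed out compositional artifacts, correcting for the number examined. Compare its count with 10,000 dinucleotide-preserving shuffles, where p is the fraction scoring at least as high. Compare proximal counts with an equal adjacent upstream window by a one-sided binomial test at 0.5. Compare conservation inside and outside sites by a one-sided rank-sum test.
5. Favor motifs passing all three, but plot the others, because window counts can overlook tight clusters.
6. Confirm that known endosperm elements, such as the prolamin box, are recovered. The procedure rests on one animal gene family and needs this check in rice.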